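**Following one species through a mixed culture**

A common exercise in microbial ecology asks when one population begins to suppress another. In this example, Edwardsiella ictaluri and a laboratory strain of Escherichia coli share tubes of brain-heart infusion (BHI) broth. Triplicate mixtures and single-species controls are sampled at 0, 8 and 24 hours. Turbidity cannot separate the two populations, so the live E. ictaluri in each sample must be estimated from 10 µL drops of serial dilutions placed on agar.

Drop counting assumes that a cell can form a colony on its own. On standard BHI agar, E. ictaluri may break this assumption, producing patches in dense drops and nothing in dilute ones. The remedy is to include bovine liver catalase at 100 U/mL in the plates for every time point and control. Removal of peroxide is its likely, though unproven, action.

Add the freshly dissolved, filter-sterilized enzyme to autoclaved agar held at 45–50 °C. One litre takes 40 mg of a 2,500 U/mg powder. Pour without delay and refrigerate in darkness. Because experience is limited to one strain, compare a pure culture on plain and supplemented agar beforehand.

Incubate the drops at 30 °C until counts are stable, rechecking at 48 hours. The yellowish colonies of E. ictaluri can be told from those of E. coli, which the single-species plates should confirm. Multiply the mean count per drop by the dilution factor and divide by 0.01 mL to obtain CFU/mL.

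Should E. coli overrun the drops, combine a selective agent with catalase. Validate that medium against nonselective catalase agar, as plain BHI may itself recover too few cells.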